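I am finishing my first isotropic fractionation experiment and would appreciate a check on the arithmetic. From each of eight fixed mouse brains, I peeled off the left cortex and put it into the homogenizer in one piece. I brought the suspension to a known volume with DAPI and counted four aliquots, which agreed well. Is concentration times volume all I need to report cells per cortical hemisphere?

Yes, multiply the mean nuclear concentration by the suspension volume, accounting for any dilution, and then average across mice. An extra correction is needed when fixed cortex is sectioned and dissected into many small regions before counting. That handling can leave the sum about 25-30% low, so it calls for calibration against the unsectioned opposite hemisphere. Each of your cortices entered the homogenizer in one piece, which is just how that reference would be prepared. Applying the factor of roughly 1.4 used for sectioned tissue would inflate your numbers, so report them as calculated.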